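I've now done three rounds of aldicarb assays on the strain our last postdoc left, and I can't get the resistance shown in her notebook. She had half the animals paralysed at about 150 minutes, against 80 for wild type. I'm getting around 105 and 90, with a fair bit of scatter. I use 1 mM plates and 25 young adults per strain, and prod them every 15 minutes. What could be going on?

Your wild type is close to hers while the mutant has lost most of its resistance, so I'd suspect the stock first.

1. The strain may be mixed, mislabelled or carrying a suppressor after long passage. Genotype about ten single worms and thaw her earliest freeze. If it carries an array, check that you're picking carriers.

2. Your scoring may differ. Resistant mutants often move poorly anyway and are easily called paralysed too early. Look up her criterion, or use no movement after three prods each to head and tail, scored blind.

3. Plates or staging may be blurring the difference. Pour one batch from fresh aldicarb stock, dry the plates equally, and bring them to the same temperature. Pick L4s the previous day from unstarved plates.

The quickest test is to run the thaw, your current stock, N2 and a known resistant strain such as unc-10 together, after two or three well-fed generations. Use three plates each and score until the test strains are paralysed, repeating on three days. Your present gap is only one scoring interval, so compare whole curves.

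If only the thaw reproduces her result, replace your stock. If unc-10 barely separates from N2, fix the assay. If the controls work but neither stock resists, check her raw counts and test an independent allele.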